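A measure designed to turn something off may leave much of it running, and success in one setting doesn't guarantee success in another. For example, a tetracycline-controlled gene switch that behaves well in E. coli can be almost fully active without inducer in Pseudomonas putida, possibly because repressor is scarce. Uninduced cultures are then a false zero, as comparison with empty-vector cells reveals. In any field, "off" has to be verified in the material being used.

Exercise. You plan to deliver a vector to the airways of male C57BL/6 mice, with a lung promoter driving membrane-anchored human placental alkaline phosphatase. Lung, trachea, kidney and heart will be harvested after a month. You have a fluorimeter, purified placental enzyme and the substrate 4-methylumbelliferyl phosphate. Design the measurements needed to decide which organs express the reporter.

Solution. The substrate cannot tell host enzymes from the reporter, so the assay depends on turning the host's off. The customary means are one hour at 65 °C and L-homoarginine. These stand in for the bacterial repressor, and each organ is like a new host species in which they may fall short. Wherever they do, you will report expression that isn't there.

The analogy cannot tell you where, but mouse kidney is known to be capable of high endogenous activity after both treatments. Use them, and also process several vehicle-treated mice, your equivalent of empty-vector cells. Convert reaction slopes with the purified standard, normalise to protein, and subtract each organ's vehicle mean, giving a confidence interval. Stain a fixed portion of every organ beside vehicle and known positive tissues. Score high kidney activity as probable background unless there is both an excess over vehicle and support from staining or reporter mRNA.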